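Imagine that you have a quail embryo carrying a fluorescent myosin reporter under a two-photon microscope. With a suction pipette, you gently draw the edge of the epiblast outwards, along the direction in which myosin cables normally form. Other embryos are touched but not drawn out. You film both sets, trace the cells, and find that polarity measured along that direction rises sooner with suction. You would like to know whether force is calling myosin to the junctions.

Think of each cell as holding a compass needle. Its length is the strength of polarity, and its direction marks the brightest junctions. What you measured is the needle's shadow on one axis. Pulling on a tissue swings the needles round, and shadows can lengthen although no needle grows. At 15° off axis you lose about an eighth of the score, and at 30° you lose half.

So let us measure the needles themselves. Keep reporter levels and imaging alike, put the movies on a common developmental clock, and confirm that clock with an event suction leaves alone. Plot cell elongation and the orientations of cells and junctions. Wherever the groups part company, distrust the shadow.

Now take one cell in one frame. Fit its mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the angle from the expected cable direction. The needle's length is A = √(a² + b²). Here is the part to underline: get A for every cell before you average. If you average a and b, scattered needles cancel, and you are measuring alignment again.

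Compare A and dA/dt between groups, counting embryos as your replicates. That is your recruitment test. Look at mean junctional density as well. Noise gives even an unpolarised cell some amplitude, so shuffle intensities among each cell's junctions to find each group's baseline.

Next, compare the absolute tilt, using δ = ½·atan2(b, a), and plot the shadow, A·cos2δ. If a difference emerges only in tilt and shadow, it points to rotation.

Different labs have reached different answers about force, so check your own system. Do junctions lengthening along the pull gain density faster than stage-matched controls? That suggests enrichment. Do they merely keep pace? That suggests they are making up for dilution. Either way, give confidence intervals, because small effects can hide.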